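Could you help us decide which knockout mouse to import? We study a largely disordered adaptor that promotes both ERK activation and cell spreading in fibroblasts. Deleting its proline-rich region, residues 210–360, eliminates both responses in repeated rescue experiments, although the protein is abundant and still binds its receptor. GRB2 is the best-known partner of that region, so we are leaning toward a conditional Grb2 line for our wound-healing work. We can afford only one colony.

A large internal deletion can silence an activity located in the intact sequence beside it, even while the protein is abundant and performs another job. Your results therefore do not yet implicate the proline-rich region or GRB2. Hold the order, check the mutant's localization, and do the following.

1. In a single isoform, make nested truncations from each end to find the smallest active fragment. Tag them all, since short pieces may lose your antibody's epitope. Any active piece lacking 210–360 shows that the region is not essential.

2. Make adjoining deletions of 10 to 25 residues through 210–360 and both flanks, leaving no gaps. Subdivide those that lose activity.

3. Score ERK activation and spreading separately as (mutant − empty vector)/(wild type − empty vector), with controls from the same experiment. Use replicate scatter to tell partial activity from none.

4. Compare the two series. An inactivating deletion inside 210–360 supports your assignment. If only a flanking deletion inactivates, and a fragment containing that flank works alone, reassign the activity there. If none inactivates, use fragments to examine redundancy, spacing and folding.

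5. Refill each inactivating gap with scrambled or unrelated sequence of equal length. Restored activity indicates a probable spacer, while continued loss suggests that the sequence matters. Run both assays, because one linker could provide length for spreading and specific contacts for ERK activation.

6. Accept the map once replacements are tested and the required segment lies inside the smallest active fragment. Check that this fragment has not become active in normally unresponsive cells.

7. Now list partners whose binding sites match. For each, test several small mutations that break different contacts, and confirm lost binding in your fibroblasts.

If the responses survive loss of GRB2 binding, that argues against the Grb2 line without identifying an alternative. Spend the money on a candidate whose binding consistently tracks activity.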